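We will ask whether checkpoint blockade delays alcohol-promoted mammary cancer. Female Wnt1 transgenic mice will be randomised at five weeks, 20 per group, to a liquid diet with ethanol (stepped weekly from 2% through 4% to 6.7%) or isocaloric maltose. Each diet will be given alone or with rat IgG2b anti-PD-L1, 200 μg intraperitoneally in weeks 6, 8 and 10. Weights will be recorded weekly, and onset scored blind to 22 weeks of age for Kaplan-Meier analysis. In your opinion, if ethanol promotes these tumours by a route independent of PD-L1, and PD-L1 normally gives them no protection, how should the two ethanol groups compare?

Let's follow a tumour from the gland to the curve. Ethanol speeds its development, and by our premise, blocking PD-L1 removes nothing it depends on. The antibody must therefore act some other way to move onset.

We inject it, some binds PD-L1, and the rest circulates until cleared, probably faster once anti-rat antibodies appear. Could foreign protein or handling matter? Three injections are a small, brief disturbance beside continuous Wnt1 drive and daily ethanol, and they would need to shift onset by several weeks to show with 20 mice per group. Rat IgG2b can also recruit Fc effectors against PD-L1-bearing cells, but lasting removal of incipient tumours is unlikely with dosing finished by week 10.

Finally, a tumour must become palpable to be counted. Mice that fall ill might drink less ethanol or leave the study early, but the weekly weights should reveal any substantial problem. Those still tumour-free at 22 weeks are censored alike in both groups.

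We should therefore expect the two ethanol curves to overlap within sampling noise, with a hazard ratio near one, and both to show earlier onset than their maltose counterparts. If they did separate, we would need an isotype control before crediting checkpoint blockade.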